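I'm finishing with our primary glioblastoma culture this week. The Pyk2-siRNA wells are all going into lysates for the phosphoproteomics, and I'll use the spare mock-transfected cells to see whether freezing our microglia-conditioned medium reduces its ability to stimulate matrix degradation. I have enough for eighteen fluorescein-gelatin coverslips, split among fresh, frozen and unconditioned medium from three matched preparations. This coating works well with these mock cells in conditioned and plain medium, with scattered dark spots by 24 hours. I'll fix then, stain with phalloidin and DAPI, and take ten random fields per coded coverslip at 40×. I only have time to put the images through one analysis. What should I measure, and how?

You want to know whether freezing weakens the medium's ability to make cells degrade matrix. Your coating already gives scattered dark spots at 24 hours with these cells, so lost fluorescence is a usable signal. The Pyk2 knockdown plays no part here, and mock transfection is shared by every group.

Could the signal saturate? Scattered spots suggest plenty of intact gelatin remains. Could soluble proteases in the medium dissolve the coating themselves? That should cause diffuse dimming, whereas you see discrete holes, so I would not redesign around it.

Next, consider what to count. Scoring actin puncta over holes would capture invadopodia present at fixation, but those structures turn over and glioblastoma cells move. Total dark area records the whole day's activity, including spots a cell has left behind. It also stays meaningful when neighbouring spots merge.

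That area needs a denominator, because conditioned medium could change cell number. Phalloidin area is tempting, but the medium could also change spreading, which would shift the ratio without any change in digestion. Counting DAPI nuclei avoids that problem.

Finally, your 180 fields are not independent tests of freezing. You have three preparations, with two coverslips per condition in each, so the comparison belongs within preparations.

Measure degraded gelatin area per cell. In Fiji, correct uneven illumination, apply one threshold rule and minimum spot size to all coded images, and divide each coverslip's total dark area by its total nuclei. Average the duplicates, then report the three paired differences between frozen and fresh, with their mean and confidence interval, alongside the unconditioned baseline. Before decoding, inspect a few masks to make sure scratches are not being counted. I am confident this is the right measurement, although three preparations can reveal only a fairly large loss, and a small difference would not prove that freezing is harmless.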